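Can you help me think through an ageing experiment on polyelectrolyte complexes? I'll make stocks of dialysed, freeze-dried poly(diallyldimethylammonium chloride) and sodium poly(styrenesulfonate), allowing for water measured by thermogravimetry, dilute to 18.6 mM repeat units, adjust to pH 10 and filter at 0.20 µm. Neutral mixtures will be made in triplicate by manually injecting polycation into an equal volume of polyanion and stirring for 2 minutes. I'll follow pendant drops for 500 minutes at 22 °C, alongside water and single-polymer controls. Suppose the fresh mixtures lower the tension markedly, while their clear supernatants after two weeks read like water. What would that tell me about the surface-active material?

A pendant drop responds to whatever reaches its surface, and very little is needed. A layer of roughly 1 mg/m² takes about 30 ng, whereas a 15 µl drop of this mixture holds roughly 40 µg of polymer. A trace surfactant from the stocks or filters therefore deserves consideration. However, it should generally show in the filtered single-polymer controls or persist in the supernatant. It would have to act only upon mixing and then leave almost entirely with the solids, which is possible but less likely than adsorption of the complexes themselves. The released NaCl, about 9 mM, barely affects tension and remains after ageing.

A water-like reading could also conceal slow adsorption. Over 500 minutes, though, small complexes diffuse roughly half a millimetre, so a few mg/l could supply a layer, compared with about 3 g/l initially. Only a tiny surface-active remainder could be missed.

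Provided the controls stay near 72 mN/m, the result indicates that the surface-active material is dispersed, charge-neutralised complex that aggregates and settles with time, leaving no appreciable surface-active species in solution. The fresh lowering thus belongs to a transient dispersion, not to the equilibrium dilute phase. It does not show that the settled complex has lost its intrinsic surface activity, or whether particles adsorb intact or spread on arrival.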